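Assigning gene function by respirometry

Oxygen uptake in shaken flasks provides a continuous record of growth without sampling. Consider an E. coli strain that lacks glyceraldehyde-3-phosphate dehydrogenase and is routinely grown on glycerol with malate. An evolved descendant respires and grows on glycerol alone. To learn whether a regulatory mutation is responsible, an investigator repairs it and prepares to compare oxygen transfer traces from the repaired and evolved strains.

Leave glycerol out of the seed cultures. Although malate rescues growth, glycerol still rewards spontaneous mutants that regain the evolved ability. They can multiply before inoculation, and the instrument cannot distinguish their respiration from that of the repaired strain.

Instead, pair malate with another substrate entering above the block, such as xylose. Wash several independent seeds into glycerol medium and examine each trace for at least five days, sequencing cultures that take off. Because the substitute is unvalidated here, check that it supports both strains, preserves the evolved phenotype, and reduces escape compared with the routine medium.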